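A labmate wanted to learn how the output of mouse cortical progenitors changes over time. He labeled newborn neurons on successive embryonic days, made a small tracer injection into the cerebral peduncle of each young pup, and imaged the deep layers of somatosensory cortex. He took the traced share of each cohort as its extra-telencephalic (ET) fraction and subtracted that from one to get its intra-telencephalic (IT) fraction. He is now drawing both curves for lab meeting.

Subtraction works only if the tracer finds all the non-IT neurons at every birth date. Small peduncle injections favor neurons born at E13.5 and leave the E12.5 cohort nearly blank. His IT curve will therefore start close to one, although that cohort shows no callosal labeling to support the assignment. The two classes can appear in the wrong order, and adding animals will only repeat the bias.

The IT curve needs its own measurement. Young IT neurons broadly grow axons into the corpus callosum, whereas traced ET neurons almost never do. He should saturate the tract with fluorescent cholera toxin B at P5, ahead of major pruning, and image the other hemisphere at P10. Once he has confirmed that most upper-layer and layer 5A cells are filled, he can plot tracer-positive birth-dated neurons over all birth-dated excitatory neurons, layer by layer.

Some pups should receive both injections in different colors, so that neurons reached by neither can be shown separately. Whether thalamic or larger injections would recover the earliest cohort is untested and would take a pilot.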